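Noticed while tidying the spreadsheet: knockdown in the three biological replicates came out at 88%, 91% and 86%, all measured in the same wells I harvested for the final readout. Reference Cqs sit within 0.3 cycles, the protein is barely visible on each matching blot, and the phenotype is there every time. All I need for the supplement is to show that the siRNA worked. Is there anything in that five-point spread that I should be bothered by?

No, that is tight agreement, and your siRNA clearly worked. The remaining transcript is 12%, 9% and 14% of control, so your best and worst replicates differ by only about 0.6 cycles, which is ordinary variation for independent transfections measured by qPCR. With a steady reference, matching protein loss and measurements from the wells that gave the phenotype, you have what you need.

For the supplement, plot the three individual values as remaining mRNA relative to the control siRNA, with the mean and SD. Put a representative blot and its loading control alongside, and keep the uncropped images of all three handy, since journals often ask for them.

The legend could read: "Target mRNA was reduced by 88 ± 3% relative to control siRNA (mean ± SD, three biological replicates), measured by RT-qPCR in the same wells used for the final readout." Add the reference gene, siRNA concentration and harvest time, and the figure is done.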